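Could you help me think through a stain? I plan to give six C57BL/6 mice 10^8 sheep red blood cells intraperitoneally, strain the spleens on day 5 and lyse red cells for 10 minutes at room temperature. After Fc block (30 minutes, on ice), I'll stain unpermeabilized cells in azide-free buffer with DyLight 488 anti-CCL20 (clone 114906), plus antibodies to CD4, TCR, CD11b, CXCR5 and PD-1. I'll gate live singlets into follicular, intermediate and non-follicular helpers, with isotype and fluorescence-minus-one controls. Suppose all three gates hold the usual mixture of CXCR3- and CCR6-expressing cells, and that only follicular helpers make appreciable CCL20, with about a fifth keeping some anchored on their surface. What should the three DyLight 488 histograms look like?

Let's start with what makes a cell green. With intact membranes and cold staining, we detect accessible surface CCL20, plus autofluorescence and nonspecific binding. Fc block, live gating and excluding CD11b-positive cells limit that background.

Could we be seeing soluble CCL20 held by CCR6? Neither control would reveal that. However, enough chemokine would have to remain bound, with its epitope exposed, through straining, lysis, blocking and washing. CCL20 is small, receptor binding covers part of it, occupied receptors tend to internalise, and washing removes the supply. We would expect little signal by this route. If nothing were anchored, we'd see background, or at most a faint tail tracking CCR6 across all three gates, which a CCR6 co-stain could identify.

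Without azide, antibody-bound protein could also cap or internalise, but keeping the stain on ice makes that minor.

So we expect the non-follicular and intermediate histograms to be single peaks essentially overlapping their isotype and fluorescence-minus-one controls. The follicular histogram should have the same main negative peak, plus a right-hand shoulder or small second peak holding roughly a fifth of the cells, with somewhat fewer clearing the gate if staining is dim.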